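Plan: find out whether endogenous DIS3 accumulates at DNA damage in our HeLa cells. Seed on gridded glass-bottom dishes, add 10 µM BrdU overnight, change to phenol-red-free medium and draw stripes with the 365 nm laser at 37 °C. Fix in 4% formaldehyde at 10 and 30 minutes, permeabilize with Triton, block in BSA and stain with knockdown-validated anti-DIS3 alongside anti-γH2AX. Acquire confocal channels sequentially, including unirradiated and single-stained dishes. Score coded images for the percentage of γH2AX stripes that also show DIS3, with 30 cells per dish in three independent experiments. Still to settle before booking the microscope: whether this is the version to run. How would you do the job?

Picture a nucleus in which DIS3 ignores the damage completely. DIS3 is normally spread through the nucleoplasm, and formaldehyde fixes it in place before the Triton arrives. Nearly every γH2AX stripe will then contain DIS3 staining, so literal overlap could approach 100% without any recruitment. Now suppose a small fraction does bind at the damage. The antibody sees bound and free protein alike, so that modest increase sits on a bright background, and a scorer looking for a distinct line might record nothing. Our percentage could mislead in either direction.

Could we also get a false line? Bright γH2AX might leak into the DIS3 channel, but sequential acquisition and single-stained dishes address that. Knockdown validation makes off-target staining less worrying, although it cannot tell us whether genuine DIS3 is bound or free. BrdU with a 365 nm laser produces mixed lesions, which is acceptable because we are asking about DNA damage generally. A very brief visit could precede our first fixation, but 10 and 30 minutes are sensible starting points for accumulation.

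So does either scoring worry justify changing the plan? A stripe shows DIS3 only when there is a line brighter than the neighbouring nucleoplasm, so uniform staining counts as negative, and the unirradiated dishes show the scorer what that looks like. Very slight enrichment could escape the eye, but that limits any stripe assay, and nothing here suggests that DIS3 is an unusually difficult target. A negative would simply mean no detectable accumulation at these times.

What would make a target difficult? If most of it were stored in nucleoli, as with EXOSC10, their brightness would dominate the image and little protein might be free to reach the lesions. We would then want to release it before irradiating. But we are staining for DIS3, whose spread through the nucleoplasm puts it within reach of the damage from the start. There is no reason to redistribute it, and direct fixation preserves whatever binds, even loosely.

I would book the microscope and run this version, with 10 µM BrdU overnight, fixation at 10 and 30 minutes, and coded scoring of 30 cells per dish in three independent experiments.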